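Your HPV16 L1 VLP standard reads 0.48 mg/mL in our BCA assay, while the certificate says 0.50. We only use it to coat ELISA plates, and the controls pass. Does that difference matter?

No, that difference doesn't matter. Your reading is 4% below the certificate, which is within ordinary BCA variation. Pipetting and the different colour response of L1 and a BSA standard can each account for that much, and your passing controls show that the coating is working.

To keep your plates consistent:

1. Keep calculating dilutions from the certified 0.50 mg/mL, and record 0.48 as your incoming check.
2. Keep your current coating conditions. A nominal 2 µg/mL would be 1.92 µg/mL by your reading, which is unlikely to change the signal noticeably.
3. Store the stock as the certificate directs, in single-use aliquots if frozen, and mix gently before diluting, since particle integrity matters more for conformational epitopes than a few percent of protein.

I would only look further if repeat readings fell more than about 15 to 20% below the certificate or your controls began to drift. When you change lots, coat old and new side by side on one plate with the same controls.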